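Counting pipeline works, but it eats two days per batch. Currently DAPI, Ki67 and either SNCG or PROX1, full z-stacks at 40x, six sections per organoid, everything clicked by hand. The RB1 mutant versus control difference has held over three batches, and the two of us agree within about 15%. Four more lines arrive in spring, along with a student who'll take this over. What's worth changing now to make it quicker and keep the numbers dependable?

First add a cone marker in your fourth channel, then automate and image less. In RB1-deficient human organoids, proliferating cone precursors can stain for SNCG and PROX1, so counts can rise reproducibly even while real ganglion and horizontal cells decline.

Check this on spare sections from your three batches. I'd try CRX, confirming that it labels the dividing cone-like cells, since RXRγ also labels some normal ganglion cells. Count SNCG- or PROX1-positive, cone-negative cells as candidate neurons, tally double positives separately, and score Ki67 in each. Check any cycling candidates for the progenitor marker VSX2. Use these counts as your benchmark, and report numbers per organoid too, since overgrowth dilutes percentages.

Next, subsample the counts. If three sections per organoid give the same effect with similar spread, drop to three, evenly spaced from a random start. Extra organoids and differentiations buy more power than extra sections. Then test short stacks at 20x, deep enough to assign SNCG to its own nucleus, keeping 40x if crowded nuclei merge. Avoid maximum projections, which create false double positives.

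Segment DAPI with StarDist in QuPath, or try Cellpose if that struggles, and classify Ki67, PROX1 and CRX by nuclear intensity. SNCG is cytoplasmic and labels axons, so use a 1 to 2 µm expansion and a trained classifier. If those cells are sparse, keep clicking them and automate only the DAPI denominator.

Validate on about 20 images you didn't train on, covering both genotypes. Aim to match or beat your 15% agreement, and above all check that the error doesn't differ by genotype, since crowded mutant regions are easily undercounted. Review your disagreements together first to settle what counts as positive.

Before spring, freeze the script and acquisition settings, and write a short protocol with pictures of borderline cells. Have the student qualify on your reference images, then blind the filenames, stain controls in every batch, and hand-check about 10% of images, including each new line.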